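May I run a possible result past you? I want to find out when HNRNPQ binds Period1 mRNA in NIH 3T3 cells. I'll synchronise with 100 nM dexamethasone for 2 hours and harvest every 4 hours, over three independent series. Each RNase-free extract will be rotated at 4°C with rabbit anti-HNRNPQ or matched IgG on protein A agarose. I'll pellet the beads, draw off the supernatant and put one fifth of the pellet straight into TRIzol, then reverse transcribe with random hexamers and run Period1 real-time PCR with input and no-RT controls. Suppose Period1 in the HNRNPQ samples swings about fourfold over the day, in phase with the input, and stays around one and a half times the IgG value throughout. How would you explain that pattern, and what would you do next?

An RNA immunoprecipitation depends on removing unbound RNA, because agarose beads are porous and a settled pellet is mostly liquid. As you describe it, the beads go into TRIzol without any washes, so they bring extract with them. If roughly 20 µL remains from 500 µL, that is about 4% of all the free Period1 mRNA, which could easily match or exceed what the antibody specifically captures.

That would explain your pattern. Dexamethasone sets Period1 mRNA oscillating, and a fixed fraction of carried-over extract oscillates with it. Since the ratio to IgG is constant, your IgG samples must be swinging fourfold too. The remaining 1.5-fold difference is only about 0.6 of a PCR cycle. It could be real binding on a large background, or simply a stickier antibody.

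So I would read the rhythm as transcript abundance. It doesn't tell you when HNRNPQ binds, and it doesn't establish constant binding either, since the background could mask changes.

Next, I'd try one peak and one trough time point with four or five cold washes in buffer containing about 150 mM salt and 0.05% NP-40, changing tubes at the last wash. Check HNRNPQ recovery by western blot and include an abundant non-target transcript. Once Period1 stands well clear of IgG and that control, repeat the time course and plot percentage of input. A rhythm in that fraction would be evidence for timed binding.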